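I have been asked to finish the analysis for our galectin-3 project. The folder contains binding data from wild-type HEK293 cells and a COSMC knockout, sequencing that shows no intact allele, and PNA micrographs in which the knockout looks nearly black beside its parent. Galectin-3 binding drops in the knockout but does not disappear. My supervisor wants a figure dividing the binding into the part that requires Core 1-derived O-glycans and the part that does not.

I should measure galectin-3 binding on a verified C1GALT1 knockout before labeling any of it independent of Core 1. The requested split needs cells with none, and our clone may have some. COSMC2, formerly taken for a pseudogene, seems to stand in weakly for COSMC as the synthase's chaperone. Clean sequencing would not reveal that, and an exposure chosen for the parent could easily hide it.

First, I will treat the parent, our clone and a matched C1GALT1 knockout with neuraminidase, since sialic acid masks Core 1 from PNA. I will stain separate aliquots with PNA and VVA, although abundant Tn on the VVA stain cannot establish complete truncation. No-lectin tubes will give autofluorescence, and sugar competition will test carbohydrate dependence. Of these controls, only the synthase knockout shows what PNA binds without Core 1.

Next, I will use flow cytometry with common settings that resolve the dim end. Residual staining is (clone − synthase knockout) / (parent − synthase knockout). A few fully bright cells would send me back to recloning, whereas a general small excess would suggest real Core 1. I cannot use this ratio to correct the galectin data, because it measures PNA binding and does not count glycans.

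If there is an excess, I will also knock out COSMC2, with guides and primers that discriminate it from COSMC. If it is responsible, staining should fall to background and partly return on re-expression. Support for this mechanism is still narrow and lectin-based, so I will not assume the outcome.

Finally, I will repeat the galectin assay under its original conditions. Specific binding left on the synthase knockout estimates what can occur without Core 1. Until then, my legend will say that binding persists when Core 1 is "strongly reduced."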